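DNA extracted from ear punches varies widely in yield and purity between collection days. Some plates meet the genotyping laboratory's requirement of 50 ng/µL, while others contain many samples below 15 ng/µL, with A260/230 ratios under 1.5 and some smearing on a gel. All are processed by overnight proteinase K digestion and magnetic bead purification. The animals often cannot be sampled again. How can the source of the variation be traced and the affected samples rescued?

Variation by collection day points first to tissue handling, especially warm delays or punches not submerged in preservative. Low A260/230 can indicate bead wash carryover, but is unreliable below about 20 ng/µL, so requantify with PicoGreen or Qubit.

Plot yield by collector, storage time, tube lot, extraction date and well position. Then extract spare tissue from good and bad days together, with a uniform control tissue.

- If bad days stay bad and smear, suspect degradation. Check that each punch enters the preservative, or freeze dry punches promptly.
- If tissue remains after digestion, rinse off preservative, mince it and redigest at 56°C with fresh proteinase K and shaking.
- If failures follow plates or wells, check bead resuspension, bead loss and ethanol freshness, add a wash and avoid overdrying.

For rescue, keep all residual tissue, lysate and beads, and trial the method on replaceable samples. Elute the beads again at 55°C, pool each animal's eluates, then clean and concentrate with 1.8 volumes of SPRI beads. Expect 100 µL at 12 ng/µL to give about 60 ng/µL in 15 µL.

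Ask the laboratory to try a few weak samples first, because arrays often work at 10 to 20 ng/µL and tolerate moderate smearing. For badly degraded samples, fall back on low-pass or targeted sequencing.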